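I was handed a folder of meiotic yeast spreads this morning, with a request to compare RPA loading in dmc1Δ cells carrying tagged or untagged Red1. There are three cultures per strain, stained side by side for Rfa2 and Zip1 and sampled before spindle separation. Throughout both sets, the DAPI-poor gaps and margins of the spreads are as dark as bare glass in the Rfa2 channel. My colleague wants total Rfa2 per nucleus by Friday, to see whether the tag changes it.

My first thought is whether a total will mean what she wants it to mean. A tag could lower the amount of Red1, and in repair-defective cells with little Red1, RPA often gathers into big clumps where DAPI is weak. Such clumps turn up in rad50S cells too, although their breaks are never resected. When they are present, summing the nucleus mixes them with the RPA on resected DNA.

But those are exactly the places that are dark in these images, in both strains. The signal is on the chromosomes, and a clump mask would remove nothing. I can use the plain sum she asked for, and I see no reason to build extra strains for this job.

My plan is as follows.

1. I will confirm that exposure settings match and that no pixels are saturated, then have the filenames coded.
2. I will choose intact, Zip1-positive spreads without looking at Rfa2 brightness, aiming for at least 100 per strain, drawn evenly from the cultures.
3. I will outline each spread and record its area and summed Rfa2 intensity.
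4. I will measure background per pixel on nearby empty glass, multiply it by the spread's area, and subtract that from the sum.
5. I will take a median for each culture, decode the files, and report the tagged-to-untagged ratio with its uncertainty. The cultures are my replicates, though I will plot the individual nuclei as well.

I will label the result as chromosomal Rfa2 per nucleus. If the strains differ, the cause could be the number of breaks or the amount of RPA at each one. Should she later want to know about tract length, that will be a job for a hotspot Southern blot, with break levels measured separately. For Friday's question, the totals are enough.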